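At the same calcium dose, pectin films crosslinked with calcium propionate or acetate let less oxygen through in dry conditions than films made with calcium chloride. Choosing chloride by habit and tuning only the dose overlooks this effect of the counter-ion. Results differ between labs, however, so check the gain in your own films.

In a blend of pectin and carboxymethylcellulose (CMC), chloride lowers the casting pH to about 3.5, which is pectin's pKa. Acetate and propionate are weak bases and give a pH about one unit higher. This may improve the barrier by ionizing more carboxyl groups for calcium to crosslink. Alternatively, the anion left in the film may change chain packing directly. Swapping the salt works under either explanation, whereas raising the pH of a chloride mix might not.

For a dry oxygen barrier, make the swap as follows.

1. Replace chloride with equimolar calcium propionate, or otherwise acetate. For 3.0 g pectin, 0.90 g CMC and 0.30 g oleic acid in 75 mL water, use 1.9 mmol, which is 354 mg anhydrous propionate or 335 mg acetate monohydrate. More calcium can crack the film.
2. Dissolve the salt in 25 mL water and add it at 75 °C with vigorous stirring. Stir for 30 minutes, then cool.
3. Cast with a 1.2 mm blade gap and dry at 40 °C for 18 hours. Expect a solution up to about twice as viscous as with chloride, and films of similar strength.

Before committing, cast at least four independent films each with your new salt and equimolar chloride. Compare oxygen permeance multiplied by thickness at your working humidity. If the new salt gives lower values by more than the replicate scatter, keep it. Otherwise, rule out pinholes, cracks, leaks and readings at the instrument's limit before returning to chloride. This comparison shows whether the swap helps, but not why.

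The gain is established for one citrus pectin, alone or blended with CMC and oleic acid, at 25 °C and 0% humidity. In the blend, it is at most about sixfold and may be much smaller. Do not assume it carries over to moist foods, glycerol-plasticized films, other pectins or other calcium doses.

Chloride remains reasonable if you need a thinner solution for spraying, brushing or rolling, or only need to beat low-density polyethylene as a dry oxygen barrier. The swap brings no clear gain against carbon dioxide. When you need lower oxygen permeance than chloride gives, use equimolar propionate or acetate and confirm the gain.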